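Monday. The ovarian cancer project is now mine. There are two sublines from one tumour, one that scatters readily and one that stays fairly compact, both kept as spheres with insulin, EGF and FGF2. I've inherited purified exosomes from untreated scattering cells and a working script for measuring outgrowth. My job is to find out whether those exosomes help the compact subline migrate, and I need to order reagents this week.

What would I conclude if I added them and nothing changed? Very little. The compact cells supply their own exosomes, and with all those supplements they may already be responding as much as they can. I need to create a shortage and see whether donor exosomes fill it, so GW4869 goes on this order.

I'll try doses spanning 10–20 µM, looking for a full week of healthy cells and fewer vesicles per cell. Without both, the design tells me nothing.

Then I need liposomes alone (A), exosomes alone (B), drug with liposomes (C) and drug with exosomes (D), all at equal DMSO. Exosomes go in at 10 µg/mL protein on plating and every second day, and the drug stays throughout. I'll express daily areas relative to day zero.

D − C is the number I care about most. Over independent runs, I'll test whether it exceeds B − A. If I get rescue, I'll try equal amounts of the compact cells' own exosomes to check specificity. If I only get slowing, altered ceramide metabolism could be responsible, and I'll need RAB27A knockdown.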